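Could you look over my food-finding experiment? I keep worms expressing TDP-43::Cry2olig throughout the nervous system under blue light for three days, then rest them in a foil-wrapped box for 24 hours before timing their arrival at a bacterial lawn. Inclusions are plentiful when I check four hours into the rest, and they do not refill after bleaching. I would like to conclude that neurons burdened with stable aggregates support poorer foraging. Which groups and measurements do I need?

A bleached spot stays dark when few molecules exchange during the recording. That also happens in a structure that is coming apart over hours. In worm neurons, these inclusions can appear immobile six hours after the light stops, yet disperse at about twelve. Your rested animals may well be foraging with few inclusions and mainly nuclear TDP-43.

The biggest improvement is to drop the rest. Time the three days to end just before testing, begin immediately and be done within six hours. Then establish what delay your strain allows.

1. Prepare separate plates for 0, 1, 6, 12, 16 and 24 hours of darkness. Image each only once, as the microscope's blue light can reactivate Cry2olig.
2. Treat a Cry2olig-only strain identically. Following long exposure, its clusters may exchange poorly at one hour and loosen by six, so avoid relying on cell-culture pulse kinetics.
3. Score a fixed stretch of neurite, such as 20 micrometers from the soma. With N as the illuminated mean and D as the age-matched unilluminated mean, the fraction remaining is R(t) = [N(t) − D(t)] / [N(0) − D(0)]. Verify any decline by finding mainly nuclear fluorescence in neurons that are still intact.
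4. Fit the entire foraging test into the period when R stays near one, and put siblings under the microscope as it runs.
5. Use your fusion strain reared in darkness as the main comparison, since the construct alone harms neurons. Add illuminated Cry2olig-only animals, whose mild crawling defects could delay arrival.

Keep a 24-hour group if recovery interests you, remembering that damage can outlast the inclusions. Calling the aggregates insoluble would also take biochemical fractionation.

Please do check the timing yourself. Experience across laboratories is mixed, and twelve hours is a rough observation at low transgene expression. A brighter line or a disease variant could hold its inclusions longer.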